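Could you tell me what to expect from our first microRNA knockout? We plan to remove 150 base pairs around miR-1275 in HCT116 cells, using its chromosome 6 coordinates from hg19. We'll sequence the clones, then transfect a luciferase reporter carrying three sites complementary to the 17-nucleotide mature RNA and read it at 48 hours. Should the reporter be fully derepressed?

Your prediction depends on a very short sequence having been traced to the right place in an incomplete reference. Short strings recur by accident, and if the region that really produces one is missing, an accidental copy can be labelled as its gene. A 17-mer has roughly 0.4 chance matches in the human genome.

In hg19, most ribosomal DNA is missing, and the spacer promoter in those repeats yields a 50-nucleotide transcript spanning miR-1275. Your deletion will leave hundreds of repeats untouched. If they supply mature RNA, luciferase could stay flat, and you might wrongly decide that miR-1275 represses nothing.

So chromosome 6 may not be the only source, but I can't promise you either outcome. Transcription doesn't prove that the repeats yield mature microRNA, and results from different labs conflict. Deleting the annotated gene can abolish the RT-qPCR signal, although that evidence is confined to MCF-7 cells.

Search a telomere-to-telomere assembly with the mature sequence alone, and regard the hits as candidates. Before transfecting the reporter, measure mature miR-1275 in every sequence-confirmed clone and in parental HCT116, with a synthetic RNA pool lacking it as your blank. If a clear parental signal drops to the blank, expect relief of whatever repression the microRNA was exerting. If much remains, expect partial relief or none, and don't count that clone as a null.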